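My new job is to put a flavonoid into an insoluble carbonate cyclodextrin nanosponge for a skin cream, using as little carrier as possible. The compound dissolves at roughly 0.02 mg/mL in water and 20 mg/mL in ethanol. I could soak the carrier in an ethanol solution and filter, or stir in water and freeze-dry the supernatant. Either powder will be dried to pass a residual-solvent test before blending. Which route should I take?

People will ask about alcohol on the skin, but the drying and testing cover that.

What I have to weigh is a liquid that promotes binding against one that carries far more of the guest. With an insoluble host, supply can win, probably because a molecule must dissolve before it can travel inside, where there may be room beyond the specific binding sites.

Water gives me the stronger drive into the cyclodextrin cavities. Ethanol can offer about a thousand times more dissolved flavonoid, both to the cavities and to the gaps between crosslinks. The aqueous work-up would also throw out loaded particles with the sediment. If I chose on binding strength, I'd probably get a lean powder and need far more of it in the cream.

I'll take the ethanol route, which can give around tenfold higher loading provided the polymer tolerates it. Some networks go sticky, so I'll wet a small portion first. Then I'll stir 10 mg/mL flavonoid and 5 mg/mL carrier in absolute ethanol for 48 hours, dark and at room temperature, filter, and dry for three days at 25 °C. Since the gain isn't established for every compound, I'll run water and 50% ethanol alongside, filtering out undissolved flavonoid before adding the carrier so that crystals can't count as loading, then collect the solid from all three, and commit to whichever gives the most drug per mass of carrier.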